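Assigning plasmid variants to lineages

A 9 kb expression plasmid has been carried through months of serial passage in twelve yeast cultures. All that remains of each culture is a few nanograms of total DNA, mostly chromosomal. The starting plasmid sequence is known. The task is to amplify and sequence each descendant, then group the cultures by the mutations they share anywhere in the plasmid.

Grouping requires complete sequences, and back-to-back outward primers overwrite about 50 bases. Instead, face two primers inward, with their 5′ ends about 130 bp apart, and amplify with PrimeSTAR GXL. The short product does not swamp the reaction. You also obtain the whole circle plus the overlap, only slightly less efficiently than with outward primers. Gel-purify and sequence this long band, trim terminal primers and merge the duplicated ends. Before grouping cultures, call each primer site from its internal copy, using reads extending past that primer's 5′ end. Variant recovery there is untested, so confirm mixed calls independently.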